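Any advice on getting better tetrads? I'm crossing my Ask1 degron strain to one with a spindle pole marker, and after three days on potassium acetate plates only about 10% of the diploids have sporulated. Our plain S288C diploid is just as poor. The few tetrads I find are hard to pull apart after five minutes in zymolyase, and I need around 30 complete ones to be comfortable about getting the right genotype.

S288C sporulates poorly, so switch to liquid, wait longer and digest more.

1. Patch fresh diploids on GNA presporulation plates overnight, twice in succession.
2. Wash and resuspend at about OD 1 in 2 mL of 1% potassium acetate with 0.005% zinc acetate, supplementing any auxotrophies. Roll at 23 to 25 °C for five to seven days.
3. Digest in 0.5 mg/mL Zymolyase 100T in 1 M sorbitol at 30 °C, trying 10, 15 and 20 minutes. Once asci loosen, dilute gently and put on ice without vortexing.

You probably need fewer than 30 tetrads. With three unlinked loci, including TIR1, one spore in eight is right, so 12 tetrads should give about six candidates. Incomplete tetrads are usable too if you confirm each locus and mating type.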